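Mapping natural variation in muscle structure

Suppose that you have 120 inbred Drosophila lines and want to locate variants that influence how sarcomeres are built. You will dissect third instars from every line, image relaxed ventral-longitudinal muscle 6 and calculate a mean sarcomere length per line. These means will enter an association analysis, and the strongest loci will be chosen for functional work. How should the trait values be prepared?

A map of raw line means could lead you to growth genes. Sarcomere length rises with larval size, and in all likelihood it does so within the third instar, so lines collected at one stage can still differ through size alone. Because the relationship varies between laboratories, measure it before mapping.

Dissect roughly 20 similarly aged larvae of assorted sizes from a reference line, keeping the stretch uniform. Regress sarcomere length on muscle 6 fibre length, and record fibre length throughout the panel as well. For any two lines, the expected size contribution is the slope multiplied by their difference in mean fibre length. Calculate it for lines near the two ends of the size range.

Where that contribution is safely negligible beside the variation you want to map, use the raw means. Where it is not, run the association again with fibre length as a covariate. How fully this removes size is unknown, and it may erase a locus that lengthens fibres by lengthening their sarcomeres. Publish both scans, and begin functional work with the loci that appear in both.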